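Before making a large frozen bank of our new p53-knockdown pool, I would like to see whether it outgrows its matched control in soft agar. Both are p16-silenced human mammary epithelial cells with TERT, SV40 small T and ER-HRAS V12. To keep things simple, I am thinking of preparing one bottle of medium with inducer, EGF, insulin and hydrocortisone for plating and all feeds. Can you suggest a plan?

Prepare two bottles. With those supplements present throughout, p53-intact cells also make many colonies, and you could discard a good knockdown pool.

Make the first overlay with DMEM and 500 nM 4-hydroxytamoxifen alone. Use it for three days over washed cells embedded with 10% serum, with no EGF, insulin or hydrocortisone in either gel. Then switch to the second bottle, containing inducer and all three supplements.

Although not proven better in a head-to-head test, this schedule gives substantially more colonies from knockdown cells than from controls. Assess your pool this way at two weeks.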